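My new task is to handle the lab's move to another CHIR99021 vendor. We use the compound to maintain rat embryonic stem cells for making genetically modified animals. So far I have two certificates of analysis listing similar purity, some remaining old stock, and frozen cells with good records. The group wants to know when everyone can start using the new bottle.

My instinct is to match the concentration and watch a plate grow. But what we need from these cells is germline transmission, which aneuploidy reduces, and growth tells me little about chromosomes. Changing vendor can make aneuploid cells twice as common, or more, in about six days without obvious sickness. How often vendors differ is unknown, so I have to check this particular bottle.

Above all, nobody's working cells should touch it yet, since changing back would not restore lost chromosomes.

I need one karyotyped vial, shared between old-source and new-source medium for three passages or more, and ideally a repeat with another line. Blind scoring of around 55 G-banded metaphases per culture should usually catch a 25-point fall in euploidy.

I will subtract the new euploid fraction from the old. For the 95% margin, I compute p(1 − p)/n for each culture from its fraction p and metaphase count n, add them, take the square root and multiply by 1.96. Everyone can switch once the cells meet our injection requirement and the difference plus its margin is acceptably small.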